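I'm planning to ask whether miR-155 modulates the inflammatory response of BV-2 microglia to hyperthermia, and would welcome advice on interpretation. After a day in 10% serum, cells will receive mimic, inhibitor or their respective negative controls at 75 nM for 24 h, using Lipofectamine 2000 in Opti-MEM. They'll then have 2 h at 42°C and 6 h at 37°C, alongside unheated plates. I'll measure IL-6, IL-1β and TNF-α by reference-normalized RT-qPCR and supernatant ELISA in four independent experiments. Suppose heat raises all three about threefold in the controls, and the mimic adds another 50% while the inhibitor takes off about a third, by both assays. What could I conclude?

Let's follow the cytokine from cell to number. We start with the cells that survive transfection and heat. Lipofectamine with 75 nM oligonucleotide can stress BV-2 cells, and losing cells would lower supernatant cytokine, while debris could stimulate the survivors. However, each reagent has a control carrying the same lipid and oligonucleotide dose. Explaining the inhibitor's ELISA result by cell loss would take roughly a third fewer cells than in its own control, and that alone would not lower reference-normalized mRNA. The mimic would also need a separate artefact in the opposite direction. Toxicity is therefore an unlikely explanation.

Next, we extract the mRNA and divide by a reference transcript, which heat could shift. But our mimic and inhibitor comparisons are between equally heated wells, and the ELISA agrees without using that denominator.

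Then the protein must leave the cell. IL-6 and TNF-α are readily released, whereas much IL-1β stays inside as precursor, and damaged cells can leak it into the medium. That could account for some IL-1β signal, but not for matching changes in all three transcripts and the other two proteins. We just shouldn't infer inflammasome activation from it.

Finally, we form the ratios. With unheated controls set to 1, the heated values are about 3 for controls, 4.5 for mimic and 2 for inhibitor. If the unheated mimic and inhibitor wells stay near 1, miR-155 amplifies the response to heat. If they sit near 1.5 and 0.67, induction is threefold throughout, and miR-155 scales cytokine output generally.

We could conclude that miR-155 positively regulates inflammatory cytokine expression and release in heat-stressed BV-2 cells, with the inhibitor supporting a contribution from endogenous miR-155. The heat-by-treatment interaction on log-transformed values, using the unheated plates already planned, will tell us whether it also changes the fold response to heat.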